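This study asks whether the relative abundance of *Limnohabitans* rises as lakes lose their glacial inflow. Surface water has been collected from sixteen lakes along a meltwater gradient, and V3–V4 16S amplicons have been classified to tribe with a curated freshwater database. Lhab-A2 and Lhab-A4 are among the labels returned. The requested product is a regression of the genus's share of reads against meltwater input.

Genus membership will be settled before any reads are summed. Adding up all Lhab labels could distort the slope, because Lhab-A2 apparently includes *Polaromonas* relatives known mostly from snow, ice and arctic streams. Counting them could inflate *Limnohabitans* at the glacial end of the gradient.

Since slight errors in a curated alignment can misgroup close genera, we will remove its gaps and jointly realign references and variants using MAFFT. The reference set will span each candidate tribe and include near-complete genes from cultured representatives of all neighbouring genera, among them *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*.

After model selection, maximum likelihood and Bayesian trees will be computed from both alignments, at full length and trimmed to V3–V4. Where a tribe splits, variants will be assigned to its separate parts. Only variants supported within *Limnohabitans* at both lengths after realignment, with no conflicting probe signature, will enter the genus total. Lake type will play no part in assignment.

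Unstable variants and Lhab-A4, whose membership is unresolved, will be reported by family and tribe. We will fit the regression with and without them and state whether the conclusion changes.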